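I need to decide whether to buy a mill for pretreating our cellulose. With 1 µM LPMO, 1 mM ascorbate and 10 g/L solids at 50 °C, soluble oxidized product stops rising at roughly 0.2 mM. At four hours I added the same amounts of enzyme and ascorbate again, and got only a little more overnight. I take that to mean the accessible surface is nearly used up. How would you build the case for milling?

Your weak restart does not yet show that surface is limiting. The first enzyme dose may have become inactive with plenty of cellulose and reductant left, since 0.2 mM product represents only about a fifth of your ascorbate. Adding another 1 mM could then have shortened the second dose's life, probably by raising peroxide production.

Before buying anything, repeat the reaction and confirm the plateau at two and four hours. Distribute it among five tubes. The crucial tube gets only 1 µM fresh copper-loaded LPMO. The others get nothing, ascorbate, LPMO with ascorbate, or cellulose with ascorbate, in the initial amounts. Incubate for about 20 hours, filter, digest with endoglucanase and quantify oxidized dimers and trimers, correcting for dilution.

If LPMO alone gives a substantial gain over the control while the enzyme-free additions do not, usable surface remained and inactivation caused the stall. Judge milling against that improved yield. Enzymes differ in their sensitivity to extra ascorbate, and the evidence is narrow, so keep it in your top-up only if it outperforms LPMO alone.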